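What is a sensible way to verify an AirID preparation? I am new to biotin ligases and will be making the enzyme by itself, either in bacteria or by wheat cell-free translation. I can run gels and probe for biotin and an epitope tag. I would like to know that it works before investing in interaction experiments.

Test it on a separate protein carrying AviTag, the BirA acceptor peptide. From either of your sources, unfused AirID gives no detectable biotin band on itself even when active, so an enzyme-only blot can lead you to bin a good preparation.

1. Obtain an AviTag substrate that has not been biotinylated and whose size differs from AirID's.

2. Set up 2 µM purified enzyme, 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride. Make a second tube without enzyme. If you want to assess self-labelling for your particular construct, make a third without substrate.

3. Take starting samples, incubate for 30 minutes at 37 °C, and sample again. Probe for biotin and your tag.

4. Read the no-enzyme lane first, and eliminate any labelling there before interpreting the rest. New biotin on the substrate then means that the enzyme is active, and you can disregard a missing self-band. Rely on self-labelling only if the enzyme alone gains signal.

5. If everything is faint or empty, try extra ATP, as the recipe suits radiolabel detection and contains very little. Then check expression, reagents and detection.

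6. Examine proximity labelling separately, because ordinary BirA passes the acceptor test too. One serviceable option, not shown to be the best, is AirID-p53 with GST-tagged MDM2. The GST matters, as untagged MDM2 migrates too near the labelled fusion. Combine 5 µL of each cell-free product for one hour at 26 °C, then label for three hours with 500 nM biotin in 15 µL.

7. Look for biotin on the partner, comparing against unfused AirID and a non-interacting protein. A band on the fusion does not show partner specificity, and a genuine partner occasionally goes unlabelled.

Hold on to any preparation that passes step 4, and go ahead with the known pair.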